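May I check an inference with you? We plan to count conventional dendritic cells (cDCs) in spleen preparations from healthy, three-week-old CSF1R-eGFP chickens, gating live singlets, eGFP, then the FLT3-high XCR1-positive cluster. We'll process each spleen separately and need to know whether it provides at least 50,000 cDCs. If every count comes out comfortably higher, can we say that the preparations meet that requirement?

You are relying on a genetic tool to reach a population, which causes trouble when the conclusion needs that reach to be complete. For instance, fly neurons targeted by a death gene can linger through development, so their neighbours can't be assumed to have grown without them.

Your reporter is incomplete too. Around a fifth of splenic cDCs have little or no eGFP despite full surface CSF1R, so an exact total would need FLT3 and XCR1 gated on all live singlets.

But you are asking about a minimum. The cells you count are cDCs by their FLT3 and XCR1 staining, and any you miss can only put the true number further above 50,000. So yes, that result would settle it. Keep your gates, and report that each preparation contains at least the required number.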